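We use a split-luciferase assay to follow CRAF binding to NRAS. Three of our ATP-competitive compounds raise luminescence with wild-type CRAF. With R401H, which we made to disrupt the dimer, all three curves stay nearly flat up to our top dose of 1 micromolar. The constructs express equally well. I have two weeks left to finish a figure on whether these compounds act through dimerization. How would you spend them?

Measure how well each of the three compounds binds R401H before interpreting those curves. An interface substitution can affect the drug pocket from a distance, so your mutant may simply be underdosed. The equivalent BRAF mutation costs type I inhibitors severalfold in affinity, although you cannot assume the same size for CRAF.

Spend the first week on TR-FRET tracer displacement with purified wild-type and mutant kinase domains. Determine the tracer Kd on each, then calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Keep protein well below the IC50, because depletion hides affinity differences.

In the second week, extend the luciferase titrations to cover any affinity loss, and measure dimerization of both constructs over the same doses. Compare mutant-to-wild-type ratios for Ki and both EC50 values, along with raw amplitudes.

A flat curve supports dimer dependence for a compound whose binding is preserved and whose dimers are gone. If binding drops and you cannot show comparable occupancy in cells, present the curve and call the requirement unresolved.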